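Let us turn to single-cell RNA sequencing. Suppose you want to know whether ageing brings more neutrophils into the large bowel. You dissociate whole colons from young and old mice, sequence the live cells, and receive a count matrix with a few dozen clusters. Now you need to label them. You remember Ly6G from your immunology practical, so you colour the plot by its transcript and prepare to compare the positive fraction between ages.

Each profile records RNA from whichever cell entered a droplet, and a whole colon supplies many epithelial cells. Among them are distal absorptive colonocytes, which normally transcribe Ly6g and make the protein. Their proximal counterparts express little or none. Neutrophils, meanwhile, are scarce in healthy colon and easily lost during dissociation. Your positive fraction could mainly reflect how much distal lining you recovered.

So label the epithelium first, using Epcam and Krt8. Then look for cells that express Csf3r and Cxcr2 and lack those epithelial genes. These are the neutrophils to compare, mouse by mouse, remembering that recovery understates their abundance.

Could you just keep the highest Ly6g expressers? No, because colonocytes can carry more of the transcript than neutrophils do. Nor should you discard a cell as a doublet merely because it contains both Ly6g and Epcam.

The evidence for this pattern comes mainly from female BALB/c mice. To check your own strain, stain frozen proximal and distal sections for Ly6G, EpCAM and neutrophil elastase, and see which signals coincide.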